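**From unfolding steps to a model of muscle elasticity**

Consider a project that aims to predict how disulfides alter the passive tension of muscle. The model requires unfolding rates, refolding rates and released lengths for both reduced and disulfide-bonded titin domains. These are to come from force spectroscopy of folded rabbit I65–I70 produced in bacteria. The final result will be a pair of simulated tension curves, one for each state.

The two curves are meaningful only if the samples behind them really differ. Conventional peroxide treatment creates few bonds among this fragment's buried cysteines, even when extended to three days. Parameters averaged over such a sample mainly describe reduced titin, and the simulation will understate the effect of oxidation.

The bonded form is instead prepared with 1 mM CuCl₂ and 0.3% hydrogen peroxide, overnight at room temperature, without reductants or chelators. The product is cleaned by size exclusion and examined for mass changes and aggregation. Freshly purified protein supplies the reduced form.

Conversion is high but incomplete, so it should be measured before fitting:

Oxidized fraction = shortened unfolding steps ÷ all unfolding steps.

Record at about 170 pN for long enough to capture reduced domains, and omit delayed rearrangement steps from both counts.

This treatment gives no detectable bond between strands F and G, and its pairings may not match those in muscle. Fit the oxidized parameters to the shortened events, and present the prediction as applying to the bonds made in vitro.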